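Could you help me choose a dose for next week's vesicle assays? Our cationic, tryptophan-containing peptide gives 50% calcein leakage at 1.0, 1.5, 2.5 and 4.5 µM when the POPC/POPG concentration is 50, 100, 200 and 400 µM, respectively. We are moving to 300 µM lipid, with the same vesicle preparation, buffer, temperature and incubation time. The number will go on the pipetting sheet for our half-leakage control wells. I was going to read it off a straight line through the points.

Your number is for control wells that must leak by half, so the quantity you need is the same one you measured. A straight line is the right tool.

Trouble arises when the slope and intercept of such a line are interpreted as bound peptide per lipid and a partition coefficient. Those values are apparent, and the coefficient can be severalfold higher than one obtained from tryptophan spectra. Your pipetting sheet makes no claim about how much peptide is bound, so you have no need for spectra.

Go ahead with the fit. With both concentrations in micromolar, your points follow P = 0.5 + 0.010L, where P is total peptide and L is lipid. At 300 µM lipid, use 3.5 µM peptide. This lies inside your measured range, and you are keeping the other conditions unchanged.

On the first plate, run a few replicate wells at that dose alongside your usual buffer and detergent controls. If they read close to 50%, keep the dose for the remaining plates.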